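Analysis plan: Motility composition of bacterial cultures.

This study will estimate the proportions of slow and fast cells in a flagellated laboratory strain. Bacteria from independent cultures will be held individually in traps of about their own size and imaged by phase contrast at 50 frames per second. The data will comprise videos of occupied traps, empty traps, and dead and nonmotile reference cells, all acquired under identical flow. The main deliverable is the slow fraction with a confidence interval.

Primary outcome. We will count a cell as slow only if it remains so for nearly its entire recording. Tight traps can make motile bacteria alternate between strong and weak motion. A mixture fitted to one score per recording can therefore mistake temporary inactivity for a slow type of cell, however well its two peaks replicate.

Signal. Mean trap intensity will be extracted frame by frame. Motion will be expressed as M(t), the standard deviation within a sliding 5-second window divided by the empty-trap standard deviation. Reference cells will calibrate the low end of this scale. No nonmotile exclusion will be applied, because it could remove much of the group being estimated.

States. Windowed values will be pooled so that cells contribute equally. Given two modes, we will fit two Gaussians and separate the states where the weighted densities are equal. Failing that, we will report a continuous distribution. Individual traces will be plotted to establish whether cells occupy both states.

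Classification. Each cell will receive a value q, defined as low-state windows divided by all its windows, and its slow spells will be timed. Values above 0.9 will denote persistently slow cells, values below 0.1 persistently fast cells, and the rest switching cells.

Reporting. All three fractions will appear with the observation time. Mean q will be presented separately, since it measures time spent slow. We will state how many persistently slow cells cannot be distinguished from nonmotile references. Intervals will come from resampling cultures and then cells, as overlapping windows are not independent.

Sensitivity. The cutoffs have not been validated, so both they and the window width will be varied. The bias of whole-recording scoring is also uncertain and will be gauged by running that analysis alongside ours. We will reclassify progressively longer portions of each video. If the primary outcome continues to decline, we will report an upper bound and extend acquisition.

Scope. Conclusions will apply to this trap geometry. Any claim about free swimming will require separate tracking.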